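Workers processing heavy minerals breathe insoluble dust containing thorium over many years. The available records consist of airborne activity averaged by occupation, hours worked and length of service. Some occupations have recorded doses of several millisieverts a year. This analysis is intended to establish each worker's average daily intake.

Check the most exposed workers' air estimates against urine or lung measurements, because occupational averages can understate intake severalfold. Where signals should be detectable, we will take repeated measurements, subtract the background in unexposed controls, and divide by the ICRP slow-absorption prediction for 1 Bq/day over each worker's service. The resulting intake will be compared with air estimates for the same period. We will also verify coarse-dust sampler efficiency, similarity within occupations and breathing rates. Gaps that persist under alternative model assumptions will trigger individual reassessment, while low exposures will rest on corrected air sampling.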